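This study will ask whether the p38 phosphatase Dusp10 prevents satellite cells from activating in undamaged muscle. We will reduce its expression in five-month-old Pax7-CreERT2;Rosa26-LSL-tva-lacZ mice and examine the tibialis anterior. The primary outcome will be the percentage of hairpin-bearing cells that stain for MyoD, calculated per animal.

Hairpins will travel by tail-vein RCAS. Its bias toward dividing cells makes it easy to dismiss, yet it labels enough TVA-expressing satellite cells here for scoring. Because laboratories' outcomes disagree, and the cells' state at infection is unknown, a few mice with and without TVA will first receive titered control virus. EdU will run continuously through dosing and several days afterward. If labeled Pax7+ cells at three weeks are sufficiently numerous, TVA-dependent and mostly EdU-negative, we will compare Dusp10 knockdown with titer-matched scrambled controls. If not, we will make a conditional knockout.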